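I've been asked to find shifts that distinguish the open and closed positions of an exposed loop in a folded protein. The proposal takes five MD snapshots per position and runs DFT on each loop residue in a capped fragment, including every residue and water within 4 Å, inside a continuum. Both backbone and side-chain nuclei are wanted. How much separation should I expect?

Most people would ask about cutting up the protein, but each fragment is capped and retains the residue's immediate neighbours, which dominate its shielding.

What bothers me is that some of those neighbours are transient, and I see them only five times. Whenever a quantity responds to something mobile, a few instantaneous values will disagree for reasons that a slow measurement never registers. A real contrast then has to stand out against that extra variation.

The contrast here is open versus closed, and the mobile part is the water on an exposed surface. I suspect that I'd get broad, overlapping distributions, particularly for protons and side chains, and might wrongly report that the loop's movement is nearly invisible to NMR.

Explicit waters can cost most of the discrimination between disordered peptide conformations when there are only five snapshots of each. The evidence across labs is mixed, and a folded protein is a further step, so I'll first run a few residues with and without waters, inspecting mean differences and standard deviations separately. If water is the trouble, removing it should shrink the deviations.

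In that case I'll use COSMO alone throughout and live with low amide proton shifts, staying cautious about amides that swap a water hydrogen bond for an internal one. I'll screen every nucleus for a gap above 3.29 pooled standard deviations, and favour those also flagged by SPARTA+ or UCBShift-X, which may discriminate just as well for far less effort.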